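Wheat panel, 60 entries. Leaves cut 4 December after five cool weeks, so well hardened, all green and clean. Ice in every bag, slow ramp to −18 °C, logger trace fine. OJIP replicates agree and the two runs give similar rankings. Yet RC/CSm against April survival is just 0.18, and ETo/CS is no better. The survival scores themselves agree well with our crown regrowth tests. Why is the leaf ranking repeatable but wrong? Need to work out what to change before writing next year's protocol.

My best bet is that you sampled too early. Five cool weeks harden leaves well, but their fluorescence after freezing tends to predict survival much better in late winter, after weeks of natural frost. The reason is unproven, but the photosynthetic membranes may need repeated freezing before their tolerance reflects the whole plant's. A December test can therefore measure a real, repeatable trait that says little about April.

You can get a hint from your existing files. Across entry means, RC/CSm, RC/CSo, TRo/CS and ETo/CS should all correlate negatively with dissipation, DIo/CS. Positive or mixed signs suggest too little field acclimation, though this is only a rule of thumb.

The next possibility is that the leaves simply don't represent the crowns in this panel. Wheat can lose its foliage and regrow, so survival depends on tissue you haven't measured. If so, changing JIP parameters won't help.

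Also check whether −18 °C gave a useful spread of injury. If most entries kept Fv/Fm above about 0.7, or most were nearly dead, the ranking may reflect stable leaf properties such as chlorophyll content, which influences both of your per cross section parameters. Try Fv/Fm against survival in the existing files, though it is usually the less consistent predictor, and compare future readings with unfrozen controls.

To separate these, take about 12 entries spanning the survival range and sample in early December, in January after sustained frost, and in late February. Each time, freeze eight to ten leaves per entry at −15, −18 and −21 °C, keeping your present ice and ramp, and test crowns from the same plots. Improvement with date points to timing, and improvement at another temperature points to severity. If crowns predict survival throughout and leaves never do, the tissue is the problem. Read some leaves straight from the field a few days after a hard frost too, since natural injury may rank the entries usefully.

I'd write the protocol around February sampling, before spring growth, still taking only undamaged leaves. That timing may not hold at a mild site, and the assay can fail if winter badly damages the foliage. Keep crown regrowth as the basis for selection until the leaves reach a correlation of roughly 0.6. You already know that test works.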